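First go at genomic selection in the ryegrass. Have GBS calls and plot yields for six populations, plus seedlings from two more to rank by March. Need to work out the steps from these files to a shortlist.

I'll use GBLUP, trained on the six populations and tested on how well it predicts one it hasn't seen.

1. Match IDs and establish what each plot represents. Pooled families need allele frequencies, while individual plants need dosages at the right ploidy.
2. Get the seedlings sequenced now if they aren't already, using the same protocol and a few repeated training samples. Call SNPs across all eight populations together.
3. Filter, starting at minor allele frequency above 5% and missingness below 50%, and remove poor samples and unusually deep loci.
4. Calculate adjusted yields per entry, accounting for trial, year, block and field position.
5. Build the relationship matrix, using KGD if depth is low, since shallow GBS undercalls heterozygotes. Check on a PCA where the seedlings fall.
6. Fit in rrBLUP or sommer, starting with the intercept as the only fixed effect, since population effects can absorb useful genetic signal and PC slopes can extrapolate badly. Leave out each population in turn and correlate predictions with yields within it. Those terms don't always hurt, so check with and without them here, adding them only for consistent gains. Random folds would overstate accuracy for my two new populations.
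7. Refit on all six, rank seedlings within each population and take the top 10 to 20%, capping numbers per family.

If step 6 gives less than about 0.2, or the seedlings look unrelated to the training set, I'll cull lightly and lean on vigour, disease scores and diversity. Either way, I'll plan progeny plots from both new populations to train the next round.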